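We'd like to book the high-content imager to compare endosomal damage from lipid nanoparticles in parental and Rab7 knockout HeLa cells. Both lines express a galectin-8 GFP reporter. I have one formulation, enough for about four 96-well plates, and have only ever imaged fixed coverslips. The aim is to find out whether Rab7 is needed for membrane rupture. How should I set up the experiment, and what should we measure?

I'd run a live dose and time course with both lines on the same plate, measuring galectin-8 puncta alongside particle uptake. Rab7 loss could alter uptake or delay rupture, which a single endpoint would miss.

Use one plate as a pilot and three for independent repeats.

- Seed about 8,000 cells per well the day before in black, optical-bottom plates, filling the edge wells with PBS.
- Use phenol red-free medium with constant serum and about 50 ng/mL Hoechst.
- Try five doses in triplicate, roughly 0.1 to 3 µg/mL for RNA cargo. Track uptake with labeled cargo or DiD.
- Give each line untreated wells and a positive control of 1 mM LLOMe for 30 to 60 minutes.
- Image four to six fields at 20x or 40x confocal, every 20 to 30 minutes for eight hours, at 37 °C with CO2. Book an extra setup hour.

Measure puncta per cell, percentage of positive cells and onset time, correcting for each line's baseline. Fewer puncta at matched uptake, with an intact LLOMe response, supports a role for Rab7. Confirm by re-expressing it.

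Practice with LLOMe first to save formulation. If live imaging proves awkward, fix at 1, 2, 4 and 8 hours in 4% paraformaldehyde, staggering dosing so all wells finish together.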